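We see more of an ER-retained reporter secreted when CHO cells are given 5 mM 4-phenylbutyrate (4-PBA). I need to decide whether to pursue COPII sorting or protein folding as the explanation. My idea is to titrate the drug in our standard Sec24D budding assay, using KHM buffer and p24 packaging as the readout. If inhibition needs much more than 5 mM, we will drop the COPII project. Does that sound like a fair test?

In KHM, that test could make you abandon a correct explanation. Its roughly 110 mM acetate can occupy the Sec24 B-site arginines that bind export signals and 4-PBA. Under simple competition, apparent Kd = Kd × (1 + [acetate]/Kd,acetate), so your assay could overstate the dose needed.

Base the decision on a titration in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Use chloride for the final membrane wash and coat stocks, and equalize sodium across doses with NaCl. Span 5 and 10 mM, incubate for 10 minutes at 37°C, and let Sec24D L750W set the level of complete blockade.

Divide each p24 treated/control ratio by the average for syntaxin 5, membrin, Erv46 and Rer1, once you have checked that they track together. This removes the drop in vesicle yield. Expect around half inhibition near 10 mM. Partial inhibition at 5 mM would keep COPII plausible without proving the mechanism.

Acetate's actual impact is uncertain, so also compare the anions at matched ionic strength, with and without drug.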